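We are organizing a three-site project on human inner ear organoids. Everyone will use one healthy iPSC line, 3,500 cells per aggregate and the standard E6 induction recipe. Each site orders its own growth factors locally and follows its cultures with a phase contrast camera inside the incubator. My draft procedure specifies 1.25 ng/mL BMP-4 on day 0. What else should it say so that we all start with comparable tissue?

Specify a day 3 outer epithelial thickness of about 36 µm (SD about 6 µm), and let each site find its dose. Equal concentrations from different BMP-4 lots can reportedly differ sixteenfold in effect.

For every lot, have sites test zero plus doublings from 0.625 to 20 ng/mL. On day 3, they should average three thickness measurements on each of about ten aggregates per dose and choose the dose nearest the target. Higher doses give thinner layers. Success has varied between laboratories, so each site should verify otic markers around day 21.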